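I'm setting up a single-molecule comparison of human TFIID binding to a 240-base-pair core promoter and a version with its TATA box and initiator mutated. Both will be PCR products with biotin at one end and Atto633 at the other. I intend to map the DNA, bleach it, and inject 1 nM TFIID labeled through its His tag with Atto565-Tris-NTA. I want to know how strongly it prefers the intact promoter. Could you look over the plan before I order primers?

What stands out is Atto633 on the DNA paired with Atto565-Tris-NTA on the protein. These labels have been reported to stick together. Such events fall exactly on your templates, so off-target subtraction misses them, and bleaching leaves a product that may still stick.

If a fraction p truly binds and a fraction a independently shows artifacts, you measure p + (1 − p)a. With a hypothetical a of 0.25, true values of 40% and 10% would read as 55% and 32.5%. I would arrange to cut the dye off before TFIID enters.

1. Order the dye primer with an NdeI site about six bases from its 5′ end. Confirm that both products are cut only once, releasing roughly ten nucleotides and leaving TFIID's large footprint and flanking DNA on the biotinylated piece.
2. Load and map one template, then the other, in the same field with fiducial beads. Drop your bleaching step and keep exposure low, so that spot loss will report cleavage.
3. Digest in the chamber with the lasers off and the stage untouched. Choose the enzyme amount and time beforehand by following spot loss to a plateau against a no-enzyme control. Aim for about 95% removal.
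4. Wash out enzyme, fragments, and digestion buffer. Reimage, correct drift, and exclude any spot that remains.
5. Start recording, inject TFIID, and compare the bound fractions at the two sets of saved positions. Take the radius from your measured offsets; about 40 nm is plausible with precise registration.
6. In spare chambers, stain digested DNA to confirm that it stays tethered, and compare cut and uncut mutant DNA with both labeled TFIID and free label.

The sticking is only qualitatively documented, on a polystyrene-coated surface, and its size and survival after bleaching are unknown. If your cut and uncut samples agree, you can skip digestion thereafter.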